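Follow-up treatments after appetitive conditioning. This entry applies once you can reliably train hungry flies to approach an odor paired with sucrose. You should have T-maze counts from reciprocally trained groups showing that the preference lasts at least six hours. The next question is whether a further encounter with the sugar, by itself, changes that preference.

Choice counts reflect both the original learning and the circumstances of any later reward. Sucrose encountered in housing-type vials lowers learned approach, while repeating the sugar step in the maze does not.

1. Prepare 1% agar vials matching the starvation housing, because the container decides the outcome. Use them for vial-trained flies too, as a mismatch with training is unnecessary.
2. Line them with dried sucrose paper. Arabinose and ordinary food are ineffective substitutes.
3. Keep odorants away, since a novel smell during feeding shields the memory.
4. At three hours, expose flies for five minutes alongside plain-paper controls, which account for handling.
5. Return them to plain agar to keep them hungry, and test at six hours.
6. Calculate (paired-odor choices − other choices)/total. Average reciprocal sets to cancel odor bias, and gather at least ten replicates per condition.
7. Check that five minutes of ordinary food leaves scores unchanged, to exclude satiety.

Record any decline as reduced expression, since a neural trace can remain. The evidence is narrow and the vial's essential feature is unknown, so validate new containers beside housing vials.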